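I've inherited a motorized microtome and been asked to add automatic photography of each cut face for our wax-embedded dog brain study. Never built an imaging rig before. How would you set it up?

I'd photograph the face obliquely, since face-on pictures include tissue buried in the wax. Put the camera and a broad LED panel on opposite sides at Brewster's angle, about 57° from face-on, with a lens polarizer passing the reflection. Exact alignment gives weak contrast and strong knife marks, so raise the light a few degrees until the anatomy is clear without buried tissue showing. The best offset takes trial and error. Accept some stripes and lock the lamp, since moving it can swap gray and white matter brightness.

Have the microtome trigger the camera at the same point in every cycle. On a rotary model, use the top of the stroke. The block advances by the thickness removed, so the face stays in focus.

Use a mirrorless camera with an electronic shutter, a roughly 100 mm macro lens and mains power, mounted on aluminum extrusion fixed to the microtome's baseplate. Start with RAW, ISO 100 and f/8, stopping down if the edges blur, with manual focus, exposure and white balance. Shield out room light.

Check the manual for a cycle output. Otherwise, put a Hall sensor beside the specimen arm and a magnet on it, and have an Arduino fire the camera's remote socket through an optocoupler. In single-stroke mode, allow half a second for settling. If it must run continuously, use diffused flash and the mechanical shutter to freeze the motion. Leave the guards and emergency stop untouched.

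Save straight to a computer and log each cut's number, thickness and slide, so missed frames are obvious. Attach alignment markers to the holder. Each session, photograph a gray card, plus a grid in the cutting plane to correct scale and perspective.

Before using study tissue, run 100 cuts on a spare block, checking for drift, skipped frames, show-through and ribbon covering the face.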